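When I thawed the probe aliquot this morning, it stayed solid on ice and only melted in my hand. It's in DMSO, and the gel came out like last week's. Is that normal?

Yes, that's completely normal. DMSO freezes at about 18.5 °C, so it stays solid on ice and melts in your hand. With the gel looking like last week's, there's no reason to suspect the probe.

Next time, thaw it at room temperature, protected from light if it's fluorescent, and let it warm fully before opening because DMSO absorbs moisture. Mix it and spin it down before pipetting, since a partly melted stock can be uneven in concentration. Keep it on the bench while you set up, then return it to the freezer tightly capped.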